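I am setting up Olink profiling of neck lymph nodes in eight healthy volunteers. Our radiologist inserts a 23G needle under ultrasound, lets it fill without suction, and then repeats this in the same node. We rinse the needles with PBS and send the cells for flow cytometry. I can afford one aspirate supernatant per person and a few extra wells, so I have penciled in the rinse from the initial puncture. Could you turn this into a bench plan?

Give those wells to the first flush of the second pass. A needle holds only microliters, and rinsing dilutes that roughly a hundredfold, so poor recovery can cost you more than blood contamination. First passes tend to give weaker, more variable profiles.

1. Use a fresh needle for each pass. Flush each four times with 1 mL of ice-cold PBS into separate tubes.
2. Spin at 400 g for five minutes and freeze the supernatants individually at −80°C. Pool only the cells, since later flushes dilute the protein.
3. Note any redness, but keep red samples.
4. For as many volunteers as you can afford, fill an identical needle with finger-prick blood, flush it with 1 mL of PBS, and process it identically.
5. Apply one detection rule and count the proteins present in each aspirate but undetected in its control. These suggest enrichment, without proving local secretion.

The evidence for preferring the second pass is thin. If wells allow, pilot both first flushes and compare that count, overall abundance, and correlation between donors.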